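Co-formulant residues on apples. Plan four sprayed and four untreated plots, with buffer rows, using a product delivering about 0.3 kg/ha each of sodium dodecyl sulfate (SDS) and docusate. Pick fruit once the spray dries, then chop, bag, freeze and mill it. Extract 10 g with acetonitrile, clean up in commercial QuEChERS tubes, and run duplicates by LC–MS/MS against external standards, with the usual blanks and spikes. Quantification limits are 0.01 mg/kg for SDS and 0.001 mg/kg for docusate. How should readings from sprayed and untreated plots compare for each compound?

SDS and docusate are non-volatile anionic surfactants, so they stay on the peel as the spray dries. Both extract into acetonitrile and respond strongly in negative-ion electrospray. The instrument cannot tell where they came from, however, and SDS is common in detergents, personal care products and laboratories. Bags, milling equipment and clean-up tubes can all contribute traces.

Could that background hide the difference between plots? As a rough estimate, if a few percent to a tenth of the 0.3 kg/ha lands on 40 tonnes of fruit, the residue will be about 0.2–0.8 mg/kg for each compound, with almost no time for weathering. That is several micrograms in a 10 g portion. Just 0.1 µg of stray SDS would reach the quantification limit, which is quite plausible, but it would take tens of times more to rival the spray deposit. Both sets of fruit also receive the same handling, so a steady background raises both readings equally. Contamination heavy enough to obscure the comparison should be conspicuous in the blanks and untreated fruit.

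Sprayed plots should therefore read clearly higher for both compounds, at roughly a few tenths of a milligram per kilogram. That is tens of times the limit for SDS and hundreds of times the limit for docusate. The two residues should be similar and rise and fall together across plots, since they arrive in the same droplets, although the spikes may reveal different recoveries through clean-up.

With buffer rows limiting drift, untreated fruit should be below or near the limit for docusate. SDS should also be low, but may give a measurable peak. If that peak matches the procedural blanks, report it as analytical background and subtract it when estimating the residue due to spraying.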